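When fluorescent RNA beacons and an independent stain give matching transcript counts, a hasty reader concludes that the beacons are harmless. Both methods, however, count the same pool. In some cells, generous beacon doses enlarge that pool, probably by protecting the RNA, and only cells without beacons reveal the change.

Attractive images are no better a guarantee. Three common markers all display actin well in migrating fly fat cells, yet two alter the cells' speed, as tracking nuclei with and without each marker shows. In either field, a probe can faithfully report a state that it helped to create.

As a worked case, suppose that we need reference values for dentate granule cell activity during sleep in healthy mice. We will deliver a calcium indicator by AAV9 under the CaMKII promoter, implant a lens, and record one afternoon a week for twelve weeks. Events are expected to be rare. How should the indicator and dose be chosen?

The tempting criterion is the number of events detected. But the indicator occupies the neurons as the markers occupy the fat cells, and the candidate that shows most activity may be generating some. The supposedly healthy reference values would then be too high.

Which indicators do this has to be learned by experiment. At around 10^13 vg/mL, GCaMP6s and jGCaMP8s in granule cells can cause generalized seizures, concentrated six to eight weeks after injection. On limited evidence, GCaMP6f is nearly free of this effect.

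Rank candidates by seizure risk first, and begin with GCaMP6f. Run a twelve-week dilution pilot with lenses implanted, including GFP-only mice. Record EEG, EMG and video for 24–48 hours each week, and adopt the lowest dose that gives usable signals without seizures.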